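Dear student,

When manganese vanishes from a hydroponic tank, have the plants taken it up? Much of it never enters them, possibly because it precipitates or microbes oxidise it. A grower who credits the whole loss to the crop can greatly overestimate uptake, however many tanks are sampled.

Or consider measuring protein aggregates as whatever remains insoluble after mild detergent washes. For a protein that binds actin, that pellet probably consists mostly of normal protein attached to the cell's scaffolding, and can shrink while aggregates increase. In each case, a sum has been named after one of its terms.

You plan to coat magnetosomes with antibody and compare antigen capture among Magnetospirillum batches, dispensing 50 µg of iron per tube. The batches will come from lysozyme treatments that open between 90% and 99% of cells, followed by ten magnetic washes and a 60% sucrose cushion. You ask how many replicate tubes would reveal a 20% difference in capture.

Your denominator is also a sum with one name on it. If its other terms vary among batches, replication only makes a biased comparison more precise. Iron in unopened cells corresponds to the stray manganese, or to the normal protein in the pellet. A poorly lysed batch would supply fewer free magnetosomes per tube, and could seem to capture badly. Unlike the grower, though, you can remove the extra contribution and keep your assay.

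Whole cells are magnetic and can persist through your washes and cushion, with perhaps only 25–45% of their iron in magnetite. Assuming equal recovery, iron overstates free magnetosomes by about 25–45% at 90% lysis, against 2–4% at 99%. These are calculated estimates, but your worst extraction could look like your richest, by enough to create the difference you seek.

Before choosing a replicate number, count DNA-stained cells before and after disruption in every batch. Search many low-magnification electron microscopy fields of each product, and wherever cells remain, disrupt and purify again before dispensing by iron.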